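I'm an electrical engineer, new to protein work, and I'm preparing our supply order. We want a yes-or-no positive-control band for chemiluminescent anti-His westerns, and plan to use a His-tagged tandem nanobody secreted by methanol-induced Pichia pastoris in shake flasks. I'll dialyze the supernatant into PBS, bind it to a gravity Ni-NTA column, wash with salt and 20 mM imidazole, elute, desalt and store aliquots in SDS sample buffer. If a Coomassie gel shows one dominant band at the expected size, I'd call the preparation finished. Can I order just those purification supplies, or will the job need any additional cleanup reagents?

What does this protein have to do? It only has to give a recognizable anti-His band. It need not be active or very pure.

Could the medium spoil nickel binding? Pichia supernatant is often acidic and can contain small molecules that interfere. Dialysis into PBS deals with both. What about host proteins? Pichia secretes relatively few, and the salt and imidazole wash should remove most of them.

Could something invisible on Coomassie come along? Yeast releases mannans, and methanol cultures can contain pigments. Some may survive purification. These could matter for absorbance readings or cell assays. But I would load only nanograms of protein on a western, and the gel separates it further. I see little chance of interference at that dilution.

Could a contaminant generate its own light? Heme proteins can react with chemiluminescent substrate, and methanol induces catalase. But catalase is mainly intracellular. After nickel purification, denaturation and dilution, I would not expect enough to matter.

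Might the nanobody itself be altered? Glycosylation could shift or smear it, and proteases could cut the tandem linker. One dominant band at the expected size would make both minor concerns. Could the tag be clipped without an obvious size change? Yes, but the column selects molecules that still carry it. Heating in SDS sample buffer and freezing the aliquots should limit later damage.

Would the nanobody bind the detection antibodies directly? It has no Fc region and will be denatured, so I think that is unlikely to mislead a yes-or-no control.

I am fairly confident that the plan is sufficient. Order just the purification supplies you listed, with no additional cleanup reagents.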